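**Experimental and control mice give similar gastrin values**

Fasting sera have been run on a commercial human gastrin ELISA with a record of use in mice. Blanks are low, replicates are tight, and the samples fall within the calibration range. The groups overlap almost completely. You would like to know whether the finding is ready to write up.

Challenge the kit with sera from several mice whose hypergastrinaemia is already established, together with matched normals. Prior use in mice does not ensure that it detects their raised gastrin. Check spikes and dilutions too, remembering that human spikes test human hormone and that background can dilute in proportion.

**If the controls separate as expected,** proceed with your analysis.

**If they overlap or barely separate,** treat the run as uninformative and repeat it using a radioimmunoassay proven in mice.

This fault is thinly documented, so let the controls decide whether your kit has it.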